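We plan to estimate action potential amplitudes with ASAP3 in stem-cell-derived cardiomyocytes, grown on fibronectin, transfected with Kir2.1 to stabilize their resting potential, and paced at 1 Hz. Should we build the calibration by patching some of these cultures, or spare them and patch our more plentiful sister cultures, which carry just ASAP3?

The two sets differ by an overexpressed protein that sits in the same membrane as your probe. A calibration transfers only if the probe behaves identically in both, and a close molecular neighbour can spoil that.

In HEK293T cells, Kir2.1 roughly halves ASAP3's response and moves its midpoint positive, probably through direct association, since conduction is unnecessary. This hasn't been measured in cardiomyocytes, but if it carries over, the sister cultures' curve would probably make your action potentials look too small.

Patch the experimental cultures, because Kir2.1 may be changing your indicator along with your resting potential. Record from −120 to +80 mV, and plot each cell's fluorescence change against current density at −120 mV. If responses shrink as current grows, one average curve won't serve. Calibrate at matched expression levels, or try resistant rEstus2s-A79W, checking that its slightly slowed response suits your recordings.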